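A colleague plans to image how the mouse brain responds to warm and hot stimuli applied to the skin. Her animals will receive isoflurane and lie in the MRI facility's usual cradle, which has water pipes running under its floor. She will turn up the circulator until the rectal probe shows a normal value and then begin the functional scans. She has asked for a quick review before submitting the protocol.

The warming needs revision. Turning up the water can bring the contact beneath the belly to roughly 45 °C or higher while the back remains around 35 °C, and the rectal probe shows none of this. That is potentially noxious heat, though how much it changes sensory responses remains an open question.

She should rest each mouse on a suspended grid inside a chamber whose floor and shell are heated separately. With air at 36.0 °C, she should keep rectum, back and belly at 36.3 ± 0.5 °C. This arrangement gets rid of the hot contact.

To retain a cradle running above about 38 °C, she must first calibrate thin fiber-optic probes in the magnet, then sample several belly sites right over the pipes in a few mice with steady rectal temperatures. Agreement within 2 °C of the rectal value everywhere passes. About 40 °C anywhere fails. Intermediate values call for warmer surroundings, cooler water and another measurement. I recommend approval with either the chamber or a cradle that passes.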